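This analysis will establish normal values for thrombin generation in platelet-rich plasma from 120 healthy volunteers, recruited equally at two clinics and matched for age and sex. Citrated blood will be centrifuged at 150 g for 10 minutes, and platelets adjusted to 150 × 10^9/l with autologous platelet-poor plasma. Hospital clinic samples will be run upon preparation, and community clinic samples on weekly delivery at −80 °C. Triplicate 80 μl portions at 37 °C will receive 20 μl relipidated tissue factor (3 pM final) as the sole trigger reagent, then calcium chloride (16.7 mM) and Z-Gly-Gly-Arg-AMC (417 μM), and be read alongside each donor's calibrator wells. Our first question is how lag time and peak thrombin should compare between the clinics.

Your donors are matched, but their platelets will reach the assay in different states. Hospital samples contain intact, largely resting platelets, whereas community samples will have been frozen and thawed without cryoprotectant. That ruptures platelets, exposes phosphatidylserine and releases procoagulant vesicles and factor V.

This matters because your trigger supplies only the small amount of lipid carried with the tissue factor. In fresh platelet-rich plasma, the thrombin burst must wait for platelets to activate and provide a catalytic surface. In thawed plasma, that surface is available from the start. Freezing therefore removes a rate-limiting step, and adjusting the count beforehand does not equalize the samples.

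Each donor's calibrator corrects for plasma colour, inner filtering and substrate consumption. It cannot cancel this difference, because its activity does not depend on platelet membranes and the extra thrombin is real.

You should expect community samples to show shorter lag times and clearly higher, earlier peaks, even if the two populations are identical. Endogenous thrombin potential will probably shift less than the peak. Don't interpret this as a clinic difference or pool the results into one normal range. For fresh platelet-rich plasma values, run everyone's sample unfrozen, held at room temperature, at a matched interval within roughly two hours of collection, either by testing on site or by drawing community volunteers at the hospital. Freezing both sets identically would make them comparable, but the resulting range would apply only to frozen-thawed material.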